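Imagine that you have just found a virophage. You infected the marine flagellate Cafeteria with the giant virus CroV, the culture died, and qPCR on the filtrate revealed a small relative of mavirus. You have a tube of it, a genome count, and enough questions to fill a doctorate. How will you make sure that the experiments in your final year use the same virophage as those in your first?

You might reach for the freezer, but free particles reportedly come out noninfectious. You might induce the original host again, but it can release a different blend each time. So we exploit the virophage's ability to enter a host chromosome, and we freeze the cell that carries it.

Begin with refrigerated filtrate under two weeks old. Put it through a 0.22 micrometer filter twice, because once will not clear CroV. Offer several doses to a host with no inducible virophages of its own. Leave CroV out! Integration does not need it, and you want living cells. Over the next week, transfer one milliliter into twenty every other day.

Now wash the cells and run qPCR for polymerase B, since integrase also turns up in dead remnants. With a host reference gene and a one-copy calibrator, copies per genome equal 2^(−ΔΔCt). Otherwise, use standard curves. You want 0.1 to 0.3, which means roughly a tenth to a quarter of cells are carriers, mostly of one copy.

Distribute 0.3 cells per 200 microliter well across several plates, wait a week, and screen again. Freeze the few positives, plus unmodified host, by a tested protocol. That is your archive. CroV stays at four degrees and gets renewed every few months.

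How do you get particles back? Grow a thawed clone to 700,000 cells per milliliter and add CroV at a multiplicity of 0.01 to 0.1. Once at least nine cells in ten are dead, filter twice and measure DNase-resistant genomes. Perhaps only a fifth to a tenth represent infectious particles. You will usually need one amplification in unmodified host, with CroV at multiplicity 0.1 and virophage at 0.01 or lower. Be stingy, because the virophage inhibits its own helper. Harvest again, chill, and use within a fortnight.

Finally, prove that a frozen vial works. Induce replicates, include unmodified host with CroV as your negative control, confirm CroV dependence, and sequence what emerges. The freezing damage and the fortnight rule are not backed by measurements, and survival over years is undocumented, so your own checks matter.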